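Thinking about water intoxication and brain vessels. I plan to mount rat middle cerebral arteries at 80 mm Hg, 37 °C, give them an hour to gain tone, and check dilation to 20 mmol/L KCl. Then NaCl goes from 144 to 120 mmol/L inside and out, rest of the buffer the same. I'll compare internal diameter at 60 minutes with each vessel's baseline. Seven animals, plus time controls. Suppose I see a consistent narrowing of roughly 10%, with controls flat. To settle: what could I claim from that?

A pressurized artery sets its own diameter through its smooth muscle and endothelium. With pressure fixed and the brain and circulation removed, a response to changing the buffer comes from the vessel wall. Dilation to 20 mmol/L KCl confirms that it has tone and is reactive, and flat time controls argue against drift.

Removing 24 mmol/L NaCl lowers sodium, chloride and osmolality together, the last by roughly 45 mOsm/kg. Does it matter that I can't separate them? It would if I wanted to claim that the vessel senses sodium itself. But my question is about water intoxication, in which excess water lowers all three in plasma by about these proportions. The combined change is the condition I want to model, and restoring osmolality would remove a defining part of it.

So I could claim that acute hypotonic hyponatraemia, at a clinically severe level, constricts isolated rat middle cerebral arteries by roughly 10% at 60 minutes, without needing brain swelling or circulating hormones. I would report each vessel's change from baseline against the time controls, with a confidence interval and the animal as the unit (n = 7).

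Since resistance varies inversely with the fourth power of radius, that narrowing means roughly 50% more resistance in the segment. It is large enough to be a plausible contributor to reduced brain perfusion during water intoxication.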